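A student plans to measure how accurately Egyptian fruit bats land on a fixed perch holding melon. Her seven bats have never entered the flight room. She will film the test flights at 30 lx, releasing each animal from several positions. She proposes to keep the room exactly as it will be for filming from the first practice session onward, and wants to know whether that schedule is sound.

**When can training under test conditions hold these bats back?**

It can do so when testing takes place in near darkness. Newcomers may fail to learn a perch's position there, probably because they learn layouts by sight.

**Does that apply to her experiment?**

It does not. She films at 30 lx, so the bats can see the room from their first flight.

**How should she proceed?**

She should follow her proposal, keeping the light and perch constant, and begin filming each bat once it reaches 80% landing success on two consecutive days.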